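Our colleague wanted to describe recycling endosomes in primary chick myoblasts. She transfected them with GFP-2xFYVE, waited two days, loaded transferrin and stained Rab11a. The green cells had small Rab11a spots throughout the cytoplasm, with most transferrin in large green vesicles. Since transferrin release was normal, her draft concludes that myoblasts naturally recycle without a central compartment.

The marker could have produced this anatomy. By occupying PI3P, expressed 2xFYVE can cut off supply to the pericentriolar compartment much as a Vps34 inhibitor does. Scattered Rab11a, swollen transferrin-filled endosomes and normal release are exactly what would follow. This is known mostly qualitatively from mouse fibroblasts, so she must test it in myoblasts.

She should begin with the untransfected neighbours. If they have central clusters, her conclusion fails. Switching to faint green cells would settle nothing, since lower expression can also prevent central transferrin accumulation.

She should then repeat with GFP-only and double C215S controls, loading transferrin for 45 minutes and locating centrosomes with γ-tubulin. In confocal stacks, she should measure the fractions of background-corrected Rab11a that are subnuclear, peripheral and juxtanuclear, the last being a centrosome-facing 90-degree sector extending half a nuclear diameter. Plotting these, and transferrin's 3D Manders overlap with Rab11a and Rab5, against probe intensity will show whether any expressing cells are usable.

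Her description of normal myoblasts should come from probe-free cells stained for EEA1 and Rab11a.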